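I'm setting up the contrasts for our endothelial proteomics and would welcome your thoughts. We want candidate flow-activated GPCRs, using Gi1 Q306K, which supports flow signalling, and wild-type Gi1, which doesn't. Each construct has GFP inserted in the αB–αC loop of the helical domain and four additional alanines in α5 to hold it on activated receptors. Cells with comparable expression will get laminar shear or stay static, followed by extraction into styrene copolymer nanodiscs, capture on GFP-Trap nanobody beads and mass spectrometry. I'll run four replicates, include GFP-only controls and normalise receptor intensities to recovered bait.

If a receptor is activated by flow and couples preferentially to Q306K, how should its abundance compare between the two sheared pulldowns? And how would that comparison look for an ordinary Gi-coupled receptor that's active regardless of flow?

Affinity capture works best on stable, soluble complexes, whereas a receptor and its G protein normally meet briefly in a membrane. Your design supplies both missing properties. The α5 alanine insertion stabilises receptor engagement even with nucleotide present, and the copolymer extracts the complex with its surrounding lipid.

I did consider whether the insertions might keep the baits off the plasma membrane. Gi targeting depends on N-terminal myristoylation and palmitoylation, together with Gβγ binding. The αB–αC loop is a well-tolerated fluorescent protein site away from those features, and the α5 insertion leaves them intact too. Mislocalisation would have to be nearly complete to erase the signal, or differ substantially between baits to invent one. Neither is likely with identical insertions and a single substitution far from the lipid anchors. A shared intracellular pool would reduce receptor recovered per bait in both samples without much changing their ratio.

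The comparison also relies on Q306K leaving ordinary coupling broadly intact. It could shift affinity for individual receptors, but the main recognition determinant, the C-terminal end of α5, is the same in both baits, so I wouldn't expect a large general shift. Your static samples will expose any preference that is independent of flow.

A flow-activated receptor that prefers Q306K should therefore be more abundant, per recovered bait, in the sheared Q306K pulldown than in the sheared wild-type pulldown, with that gap shrinking or disappearing in static cells. An ordinary, continuously active Gi-coupled receptor should be roughly equal between the two, with a log ratio near zero, while exceeding GFP-only background under both shear and static conditions. I'd rank candidates on the interaction contrast, meaning the log shear-to-static change for Q306K minus that for wild type, and also require enrichment over GFP alone.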